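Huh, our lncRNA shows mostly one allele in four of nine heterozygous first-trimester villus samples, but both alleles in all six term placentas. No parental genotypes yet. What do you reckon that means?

It could well be imprinting that varies between individuals and fades with gestation, both of which occur in human placenta. That's my tentative bet, but you can't call it imprinting without parental origin, and four of nine versus none of six is too few to establish a change with age.

1. Polymorphic imprinting predicts that all four express the same parent's allele. Placenta-specific imprints usually carry maternal methylation, so I'd expect paternal expression.
2. Random monoallelic expression could look the same, because villi grow as clonal patches and a small biopsy may capture only a few clones. Separate pieces of one placenta would then differ or favour opposite alleles.
3. Maternal decidua can skew early samples if it expresses the lncRNA strongly. The favoured allele would be maternal, and the skew should track markers such as PRL and IGFBP1. Cleaner dissection should remove it.
4. Low expression can cause allelic dropout. The ratio would jump around between independent reverse transcriptions and settle with more input RNA.
5. A regulatory variant active early in pregnancy would make the bias follow a haplotype, whichever parent supplied it.

I'd first repeat the four from fresh cDNA in triplicate, with DNase treatment, a control without reverse transcriptase, and genomic DNA alongside. Use a second SNP if you have one.

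Then genotype the mothers, using stored blood or decidua if your consent covers it. You don't need fathers wherever the mother is homozygous, since the fetus's other allele must be paternal. Consistent paternal expression would also rule out maternal contamination, although you'll want more than four informative cases, as four agree on a parent by chance one time in eight.

If maternal DNA isn't available, test two or three separate sites per placenta and do bisulfite sequencing across the promoter. One methylated allele in the skewed samples, with little methylation in the biallelic ones, would support polymorphic imprinting. Sample the term placentas with similarly small pieces, so that you aren't averaging away patches.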